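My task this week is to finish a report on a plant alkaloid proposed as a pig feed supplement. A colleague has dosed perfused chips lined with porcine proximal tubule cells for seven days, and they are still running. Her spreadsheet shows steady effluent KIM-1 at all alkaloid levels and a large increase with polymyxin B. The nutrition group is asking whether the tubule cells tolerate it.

I cannot infer tolerance yet, because polymyxin B shows only that its own damage registers. Human tubule chips can give steady KIM-1 at ten times a dose that kills cells. The evidence is scant, so I will check pig cells myself.

All dose and control chips will get live/dead and nuclear stains, and I will calculate percent viability as 100 × (nuclei − dead cells) / nuclei. I will also trace the alkaloid and its metabolites through inlet medium, effluent and lysates by LC–MS/MS. Writing "no detectable injury" requires both normal survival and proven delivery.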